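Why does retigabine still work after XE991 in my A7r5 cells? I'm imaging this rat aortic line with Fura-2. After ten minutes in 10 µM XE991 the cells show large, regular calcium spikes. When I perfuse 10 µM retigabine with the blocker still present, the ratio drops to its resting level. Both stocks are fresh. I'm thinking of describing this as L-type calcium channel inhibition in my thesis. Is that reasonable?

That description could credit calcium channels with something that unblocked Kv7 channels are doing. At 10 µM, XE991 removes most Kv7.4 current, and retigabine brings little back. Channels containing Kv7.5 lose only about half, and retigabine can leave them carrying more current than before either drug. Your large spikes show only that the cells lost enough current to fire.

First, find out what your passages express. Use qPCR for the Kv7 subunits, with immunostaining as support, and avoid comparing intensities across antibodies. Kv7.5 is a strong candidate in cultured rat aortic cells, but cultures vary. Any Kv7.1 you find won't respond to retigabine.

Next, do the arithmetic. The unblocked fraction is u = 1/(1 + concentration/IC50), with IC50 around 60 µM for Kv7.5 and 1–5 µM for the other subunits. For Kv7.5 your dose gives 0.86, which is probably too high, so prefer a measured value. Multiply u by the fold increase retigabine produces at the voltage of interest. Anything approaching one makes reversal through Kv7 likely.

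Then patch the cells, which matters most. With Iv as the current in vehicle, Ix in blocker and Ir in both drugs, recovery is (Ir − Ix)/(Iv − Ix), and one means complete rescue. Include expressed Kv7.4 as a sensitive control. If you also express Kv7.5, you may need Kv7.3 with it to get usable currents.

Finally, follow voltage while imaging. You should see repolarization as the spikes stop, and less rescue as you raise XE991. Your L-type idea becomes worth pursuing if retigabine keeps working after you've demonstrated nearly total block.

Not every lab gets the same answer, so run these checks before writing either conclusion. The direct evidence for rescue comes from transfected heteromers at −20 mV and leaves room for extra effects in native cells.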